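Dear colleague,

Plenty of carbohydrate, fresh enzymes and agreeing replicates might convince you that a negative test for one diatom sugar polymer was sound. It needn't be. In medium that has only been concentrated and desalted, the enzymes can miss that polymer entirely, possibly inhibited by others retained beside it. Checking the ingredients separately never shows whether an enzyme works in the liquid that the sample brings. With that in mind, I turn to your plan.

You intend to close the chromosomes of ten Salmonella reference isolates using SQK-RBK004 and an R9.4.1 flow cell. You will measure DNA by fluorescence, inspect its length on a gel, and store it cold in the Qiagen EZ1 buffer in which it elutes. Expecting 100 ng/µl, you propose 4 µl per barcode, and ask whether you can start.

Your checks, too, all describe the target, and none tests its surroundings. Read transposase for the digesting enzymes, and elution buffer for the retained polymers. Excellent DNA could then yield too few reads, leaving open chromosomes that you might attribute to difficult repeats.

Please make one change first. EZ1 eluate is said to inhibit the rapid preparation at volumes over 2 µl. Sodium azide is the proposed culprit, though the claim lacks supporting data. Use 2 µl with 5.5 µl of nuclease-free water, even though this halves your input to 200 ng. Here the algal comparison stops being a guide, because that sample needs chromatography and yours should need only dilution. As little as about 125 ng can close such a chromosome. Reserve bead cleanup for any extract whose 2 µl holds far less, and aim for 50× coverage on every barcode.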